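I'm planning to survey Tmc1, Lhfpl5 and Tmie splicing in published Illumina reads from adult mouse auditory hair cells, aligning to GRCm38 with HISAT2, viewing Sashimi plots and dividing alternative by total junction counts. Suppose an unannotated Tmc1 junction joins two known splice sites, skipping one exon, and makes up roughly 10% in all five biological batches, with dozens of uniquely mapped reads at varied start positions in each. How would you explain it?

I want to trace what could create this junction between the cochlea and the Sashimi plot. Dissection, dissociation enzymes and cell collection stress cells and can shift transcript abundance, but they don't join exons. Lysis reagents, DNase, tubes and cleanup beads can lose or damage RNA, while oligo-dT priming favours 3′ ends and fragmentation breaks molecules. These could alter the proportion, but none would repeatedly remove exactly one exon.

Reverse transcriptase is a better suspect because it can jump between short repeats and create apparent deletions, and ligation or PCR can make chimeras. However, those joins have no reason to fall precisely on a known donor and acceptor in a tenth of the junction reads. PCR could inflate one rare molecule, and varied read starts don't fully exclude that if the cDNA was amplified before fragmentation. I can't see the same accident reaching the same level in five biological batches, though.

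Then I come to HISAT2 and the reference. An aligner can place a short overhang on the wrong exon or misassign reads from a related gene. To explain this result, it would have to misplace most of dozens of uniquely mapped reads in every batch. Varied starts mean varied overhangs, many of which should be well anchored on both sides, so I find that very unlikely. Absence from the annotation carries little weight for a gene expressed in so rare a cell type.

I would explain this as a real, reproducible minor Tmc1 isoform produced by exon skipping. The 10% is a share of junction reads, so if the denominator includes both inclusion junctions, it corresponds to roughly 18% of transcripts. I'd check whether the exon's length preserves the reading frame, and use flanking RT-PCR with sequencing as confirmation. Whether the isoform makes a functional protein remains a separate question.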